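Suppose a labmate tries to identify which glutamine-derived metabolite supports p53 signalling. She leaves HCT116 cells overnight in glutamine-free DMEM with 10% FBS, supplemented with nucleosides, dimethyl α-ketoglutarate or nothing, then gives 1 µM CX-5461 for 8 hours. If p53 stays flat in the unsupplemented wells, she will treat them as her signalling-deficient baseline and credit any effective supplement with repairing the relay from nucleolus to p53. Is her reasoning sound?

No, her baseline would not establish a broken relay. Glutamine-starved HCT116 cells go on making uL5 and uL18, but 1 µM CX-5461 does not reduce their pre-rRNA in the first place. At 10 µM, pre-rRNA drops and p53 accumulates without any supplement.

She should pair every p53 blot with RT-qPCR of the 5′ external transcribed spacer, using a separate vehicle control for each medium. Where neither changes, she should go up to 10 µM. Any supplement that brings back both responses at 1 µM should be described as restoring sensitivity to the drug.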